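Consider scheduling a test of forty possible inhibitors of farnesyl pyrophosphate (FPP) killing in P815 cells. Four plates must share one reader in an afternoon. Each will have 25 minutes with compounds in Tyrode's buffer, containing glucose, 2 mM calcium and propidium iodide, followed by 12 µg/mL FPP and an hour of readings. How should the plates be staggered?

A timetable depends on which addition starts the reaction. This one starts it by dropping a small dose into a solution of a partner that can precipitate it. Under those circumstances, too little may remain available to start anything.

The partner here is calcium, which FPP also requires for killing. In Tyrode's buffer, detectable death takes around 30–60 µg/mL, so all four plates would probably lack a signal to inhibit. In saline with delayed calcium, 9–12 µg/mL suffices, a difference plausibly, but not certainly, due to precipitation.

Build the schedule around calcium as the trigger. Suspend washed cells in calcium-free 0.9% NaCl with dye. Add compounds 35 minutes before each plate's run, take a baseline, and add FPP with 10 minutes to go. At time zero, add CaCl₂ to 2 mM and read immediately. Space plates about 75 minutes apart, leaving the reader free for baselines, and keep the 10-minute delay the same in every well.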